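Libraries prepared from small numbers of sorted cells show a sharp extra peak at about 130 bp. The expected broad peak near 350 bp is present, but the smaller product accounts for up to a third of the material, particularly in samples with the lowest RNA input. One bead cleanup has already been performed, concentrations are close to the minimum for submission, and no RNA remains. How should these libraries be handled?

The 130 bp peak is almost certainly adapter dimer, which is common at low input. The best option is to pool the indexed libraries first and then clean the pool, because one larger sample survives cleanup better than several dilute ones. It is worth removing, since dimers cluster efficiently and a third by mass is more than half by molarity.

- Ask the facility for its true minimum, which is often well below the standard submission requirement, and its dimer limit. Patterned flow cells generally need about 0.5% or less.
- Pool by the molarity of the real library, using roughly the 200 to 700 bp region of each trace. Qubit and qPCR both count dimer, so they would leave the worst samples underrepresented. Check index compatibility and hold back some of each library if possible.
- Bring the pool to at least 50 µL and clean with 0.8× SPRI beads. Wash twice with fresh 80% ethanol, avoid overdrying and elute in 15 to 20 µL. Keep the supernatant until recovery is confirmed.
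- Rerun a high-sensitivity trace. This much dimer may need a second round, with some library lost each time.

If too little remains, run three or four PCR cycles with universal P5 and P7 primers, then clean again. Do this only after removing the dimer, which amplifies preferentially. Amplifying a pool can swap indexes, so without unique dual indexes it is safer to clean and amplify the reserved libraries individually. Gel or Pippin selection is the fallback for persistent dimer, although recovery can be lower.

A shallow sequencing run will show pool balance and residual dimer before you commit to full depth. The lowest-input samples may still have high duplication and fewer detected genes, which neither cleanup nor extra PCR can repair, so check whether input tracks your experimental groups. For future ligation-based preparations, dilute the adapter according to the kit's low-input guidance and sort directly into lysis buffer.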